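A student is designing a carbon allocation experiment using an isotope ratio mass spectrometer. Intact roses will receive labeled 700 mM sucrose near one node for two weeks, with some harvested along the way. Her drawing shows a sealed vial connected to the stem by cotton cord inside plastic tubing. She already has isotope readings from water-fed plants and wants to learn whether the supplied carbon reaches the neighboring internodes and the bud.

**1. Why could this apparatus give misleadingly low enrichment?**

The cord is a wick, and sugar at 300 mM or above can crystallize along cotton even when it is enclosed. Evaporation presumably concentrates the liquid on the fibers. Label left there never enters the plant, so poor delivery could look like poor transport. Wicks are suitable up to about 200 mM, although that boundary is approximate and they should be inspected for crystals. Dropping to that strength, however, would abandon the supply she wants to study.

**2. How should she deliver the full concentration?**

She should place the rachis, the leaf's central stalk, directly in the solution. First she prepares about 240 g/L sucrose, with roughly 3% as ¹³C-sucrose, and supports a filled 1.5 mL tube beside the leaf at the target node. She then removes all leaflets but the two closest to the stem and immerses the freshly cut rachis tip without delay, limiting air entry. She refills often enough to keep it under the surface.

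After one week, she cuts away 0.5 cm and immediately returns the tip to the tube, giving it a fresh absorbing surface. If the tube loses no more mass than an evaporation blank, she recuts sooner. Water-fed baseline plants and osmotically matched mannitol controls get the same cuts. If she also scores outgrowth, she adds wick-fed benzylaminopurine at 50–500 µM as a positive control.

**3. How can she tell where the carbon went?**

On days four and eight, she samples the internode bearing the bud and the one on either side. From each ¹³C:¹²C ratio, R, she calculates δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Values above the water-fed baseline show arrival in the stem, while a claim about buds requires measuring buds too. Support for this method is limited to one cultivar and roughly the first week, so she should add a day-fourteen harvest.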